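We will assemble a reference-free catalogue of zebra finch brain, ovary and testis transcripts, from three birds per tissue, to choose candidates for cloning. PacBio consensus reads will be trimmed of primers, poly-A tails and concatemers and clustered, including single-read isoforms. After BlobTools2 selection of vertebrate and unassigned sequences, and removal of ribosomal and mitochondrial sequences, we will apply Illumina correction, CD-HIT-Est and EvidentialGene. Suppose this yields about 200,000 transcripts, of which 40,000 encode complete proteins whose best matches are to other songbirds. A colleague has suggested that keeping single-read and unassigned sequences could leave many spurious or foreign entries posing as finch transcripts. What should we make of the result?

Each PacBio consensus read comes from repeated passes over one cDNA molecule, so a single-read isoform is an observed molecule, often from a weakly expressed transcript. Illumina correction repairs most remaining small errors, while CD-HIT-Est and EvidentialGene reduce redundancy and select plausible coding sequences. Keeping unassigned sequences preserves transcripts that are poorly represented in databases.

Some fragments, incompletely spliced RNAs and foreign sequences will remain among the 200,000 entries. To mislead our choice of candidates, however, they would have to encode complete proteins matching songbirds best. Microbial, dietary or human contaminants would match their own relatives, and random artefacts would rarely yield such a protein. The colleague's concern therefore applies mainly to entries outside the set we will use.

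We will treat the 40,000 as a credible catalogue of finch coding transcripts, with multiple isoforms for many genes, since birds have roughly 15,000–20,000 protein-coding genes. We will retain the single-read entries, choose candidates from this set, design primers around their open reading frames and sequence the clones as usual.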